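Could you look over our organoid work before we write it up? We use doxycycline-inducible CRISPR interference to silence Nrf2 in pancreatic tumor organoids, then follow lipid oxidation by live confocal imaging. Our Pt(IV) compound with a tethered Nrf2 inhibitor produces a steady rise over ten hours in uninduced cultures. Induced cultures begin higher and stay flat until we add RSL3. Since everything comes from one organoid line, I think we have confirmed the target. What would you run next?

First, find out whether induced and uninduced organoids take up and activate the same amount of compound. Silencing Nrf2, like deleting it, can cut cystine import through SLC7A11. Your compound must be reduced before either component acts, so doxycycline may be switching off drug release along with the target. A shared background does not prevent that. The higher starting signal is compatible with it, and RSL3 tells you only that the probe had range left.

Here is the order I would follow.

1. Harvest parallel wells at about 3, 10 and 24 hours, in case release is simply late. Wash away the matrix, then measure total platinum by ICP-MS and both intact compound and liberated inhibitor by LC-MS, normalized to cell number. You need both assays, because platinum totals include unactivated drug.
2. Image both states with vehicle and matched concentrations of your compound, cisplatin, untethered inhibitor, and cisplatin plus inhibitor. Use actual cisplatin, as any Pt(IV) control faces the same reduction step. If it oxidizes silenced organoids while your compound does not, suspect entry or release. If the inhibitor alone lowers Nrf2 targets but leaves the trace flat, it may be sensitizing cells to platinum.
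3. Plot starting values as well as normalized traces. Add absolute glutathione for treated and vehicle wells in each state, with depletion as 1 − treated/vehicle. Treat this as background, since protein cysteines may activate your compound whatever those levels are.
4. Make Nrf2-overexpressing organoids to challenge the target while preserving reductants. A weakened but surviving rise suggests that Nrf2 explains only part of the effect.
5. Repeat step 1 in uninduced organoids given buthionine sulfoximine. Groups have reached different answers about glutathione dependence, so check how your system behaves.

If silencing leaves uptake and release intact, your flat traces support the target. If release falls while uptake holds, activation is impaired and the traces cannot establish the mechanism. Until you know, write only that silenced organoids showed no response within ten hours.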